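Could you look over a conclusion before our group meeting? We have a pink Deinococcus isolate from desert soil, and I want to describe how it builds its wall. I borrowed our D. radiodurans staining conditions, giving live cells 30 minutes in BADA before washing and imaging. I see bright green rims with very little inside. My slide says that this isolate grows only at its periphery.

That slide could mistake unlabeled wall for inactive wall. In live D. radiodurans, this pulse leaves septa essentially dark although they grow. Evidence is limited even there, so test your isolate. Add 15 µM Nile Red for the pulse's last 15 minutes, wash, and inspect the channels separately. If septa are red-only, grow the cells without dye for one doubling and compare stage-matched pairs, excluding new septa. Provided BADA stays put, longer green stretches indicate peripheral growth, while longer red-only stretches, now on the outside, indicate growth of septum-derived wall.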